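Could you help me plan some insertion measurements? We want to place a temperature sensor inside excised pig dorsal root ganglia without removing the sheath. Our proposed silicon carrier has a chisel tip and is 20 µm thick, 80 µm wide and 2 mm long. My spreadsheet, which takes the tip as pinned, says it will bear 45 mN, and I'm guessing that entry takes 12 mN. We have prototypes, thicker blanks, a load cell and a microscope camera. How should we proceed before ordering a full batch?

Each force trace you collect will rise as the tip indents the sheath, until either the sheath opens or the carrier bows. A peak can therefore describe the tissue or the carrier, and you need video to tell which.

Your 45 mN applies when the tip is held against sideways motion. In excised cat ganglia, thin shanks often fail with margins like yours, possibly through tip slip or tissue movement. This has not been established for pigs, but it is good reason to check before you order.

1. Measure the penetration force F with a blank too stiff to buckle, matching the width and tip shape. Use this in place of your guess.
2. Calculate both limits from P = π²EI/(KL)², where E = 169 GPa, L is unsupported length and I = wt³/12 for width w and thickness t. A pinned tip, K = 0.7, gives your 45 mN. A free tip, K = 2, gives only about 5.6 mN.
3. Film about ten prototype insertions into fresh ganglia while logging force. Use the angles you will need for sensor placement. Success in a phantom is no substitute.
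4. If the carrier bows far below 45 mN, redesign with K = 2 and P at least about 3F. In SI units, t = [144FL²/(π²Ew)]^(1/3). That is about 37 µm if F is 12 mN, or 48 µm if it is 25 mN.
5. If it bows close to 45 mN, the tissue is demanding more force than you allowed for. Measure F again with a stiffer blank and resize.
6. If every attempt goes in, repeat with ganglia from other pigs, and keep the design if those go in too.

Should the order fall due before you can get tissue, use the formula in step 4 with a generous estimate of F, and order the thicker carrier.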